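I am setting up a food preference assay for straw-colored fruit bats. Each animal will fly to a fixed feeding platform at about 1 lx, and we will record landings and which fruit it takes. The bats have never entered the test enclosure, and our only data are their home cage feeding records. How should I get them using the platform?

Teach the platform's location with the lights on, at about 28 lx. Once a bat lands on 80% of trials two days running, dim to 1 lx, keep the layout identical, and require that score again before measuring preferences.

Starting at assay lighting risks wasted weeks. Egyptian fruit bats can fail to learn a location in near darkness yet reach it there once it is familiar, probably because they learn by sight. That evidence is thin and may not apply to your species, so pilot the sequence and track individual success after dimming.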